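When does "little difference" mean that little happened? Microbiologists who follow growth through heat production can find a culture's rate nearly normal despite a toxic additive. Its top speed and its apparent ability to use scarce nutrients have both shifted, with effects that offset each other.

Psychologists meet another version when volunteers hunt for rewards after a demonstration. With the demonstration out of sight, a few reproduce all of it, including the bad choices, for reasons nobody has established. The average suggests widespread forgetfulness. In each field, combining unlike things disguises a substantial change.

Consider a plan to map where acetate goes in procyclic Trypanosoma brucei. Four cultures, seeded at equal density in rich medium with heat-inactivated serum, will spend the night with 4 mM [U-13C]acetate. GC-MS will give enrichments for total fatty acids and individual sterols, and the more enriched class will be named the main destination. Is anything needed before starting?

The plan compares averages over mixed populations, and each will be damped according to how much of its population does nothing. The volunteers are the closer match: new lipid molecules are the few copiers, and existing or scavenged molecules are the crowd. Fatty acids have much the bigger crowd. They will read as background while endogenous sterols label clearly, and sterols will be declared the sole destination.

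In reality, the two classes receive nearly equal amounts of acetate. Being five to ten times more abundant earns fatty acids no extra label, and is probably what obscures their synthesis.

Add cultures with radioactive carbon, which has virtually no natural background. Use about 10^8 cells in 5 ml, with 4 mM acetate and 10 µCi of [1-14C]acetate, for 16 hours. After transesterification and thin-layer chromatography, convert each band's radioactivity to nmol of acetate using the medium's specific activity. Compare those amounts, and keep the 13C cultures for identifying which sterols are made.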